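The worm C. elegans has a cuticle so tough that people warm it in detergent and protease to get the RNA out. They recover plenty, but it comes out broken, probably because nucleases keep cutting during the slow digestion. Grinding the worms immediately in denaturing buffer avoids that delay. Notice what is general here. Until you stabilise a preparation, its condition can change even while its quantity holds.

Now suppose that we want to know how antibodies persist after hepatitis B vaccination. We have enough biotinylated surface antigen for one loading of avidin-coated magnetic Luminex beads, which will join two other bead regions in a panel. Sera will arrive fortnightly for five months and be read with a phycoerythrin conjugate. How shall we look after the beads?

Where is the unguarded interval? It lies between loading and the final plate. Our antigen takes the place of the RNA, and a good bead count tells us as little as a good yield. Leave the beads in the refrigerator for weeks and signals can wander, especially with biotinylated antigens, probably because the protein is unstable. Some go down and some go up, which the worms could never have told you. We might misjudge persistence in either direction.

Of course, we can't use a denaturant, because antibodies must still recognise our protein. But these beads happen to tolerate one freeze-thaw, with no glycerol. So, straight after blocking, suspend each region in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% azide. Dispense 60,000 beads per tube, one plate's worth, and freeze at −80°C in the dark. Hold one tube back in the refrigerator and compare it with a thawed one tomorrow. On each run day, thaw new tubes and control serum, and don't refreeze the leftovers.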